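Can two groups differ on a measurement without differing in what it measures? Neuroscientists use calcium imaging to estimate how strongly activity spreads between neurons. The estimate drops when few neurons are recorded, so sparsely sampled animals can seem to have less excitable circuits.

Geneticists meet something similar when disease genes look unusually placed in a network of interacting proteins. Those genes cluster in certain biological functions, which occupy unusual positions anyway, so random genes usually make a flattering comparison. In both fields, an incidental difference gets counted as a discovery.

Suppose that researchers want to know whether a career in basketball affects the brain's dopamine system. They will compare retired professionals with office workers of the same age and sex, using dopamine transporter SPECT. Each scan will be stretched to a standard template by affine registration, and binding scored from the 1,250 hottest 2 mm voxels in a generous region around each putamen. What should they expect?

The stowaway here, like neuron count or gene function, is head size, since very tall people tend to have somewhat larger heads. The striatum, which includes the putamen, grows only as intracranial volume^0.4. Once all heads are made the same size, small ones have oversized striata, and a fixed voxel count picks out just their bright centres. In large heads it reaches into dim margins. The players will tend to score lower, which could be mistaken for injury.

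The repair uses a number that registration already supplies: DET, the determinant stating how much volume is multiplied from native scan to template. Average 1250 × DET^0.6 voxels per side, rounded, which means 1,250 at a DET of 1.0 and about 1,530 at 1.4. This removes much of the bias but not all, so check that any deficit persists between players and controls with similar DET.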